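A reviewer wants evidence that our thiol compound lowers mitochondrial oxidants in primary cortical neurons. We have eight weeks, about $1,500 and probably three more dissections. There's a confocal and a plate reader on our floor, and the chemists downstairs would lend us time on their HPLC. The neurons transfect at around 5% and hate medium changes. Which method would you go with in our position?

I'd use confocal imaging of matrix-targeted HyPer7, a ratiometric peroxide sensor. Five percent transfection is plenty for single cells, there's no dye to wash out, and plasmid plus reagents should cost several hundred dollars.

Transfect around day 5 to 7, return the saved conditioned medium, and image two or three days later, exciting at 405 and 488 nm. Compare vehicle and compound with and without your stressor, adding everything as concentrates. Finish with 100 µM peroxide to confirm responsiveness. Pilot on spare cells, then analyze about 20 neurons per condition blind, treating each dissection as one replicate.

Thiols could also speed sensor reduction, so compare recovery after a peroxide pulse. If the reviewer specifically wants superoxide, use HPLC to measure MitoSOX's superoxide-specific product, though that needs standards and many more neurons.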